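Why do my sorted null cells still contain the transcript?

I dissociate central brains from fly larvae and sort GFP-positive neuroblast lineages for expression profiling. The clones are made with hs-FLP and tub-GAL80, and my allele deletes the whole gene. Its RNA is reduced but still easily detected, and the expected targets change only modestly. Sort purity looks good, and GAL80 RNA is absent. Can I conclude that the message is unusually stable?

You first need to show that the cells are null. Neuroblasts in this region can stop transcribing an intact tub-GAL80, and their progeny inherit that state. They sort as green and lack GAL80 RNA, yet still have a working copy of your gene. Tighter GFP gating will not separate them. The mechanism is unknown and the rate depends heavily on the insertion, so test your own stock.

Raise siblings under identical conditions and heat-shock only some. In intact brains, count labeled neuroblast lineages per lobe, including blank lobes. Dividing the unshocked average by the shocked average estimates the proportion of false clones. Ideally, add shocked larvae without FLP, since leaky FLP makes real recombinants. That proportion counts lineages, so it may understate their share of your RNA if mutant lineages are small.

The real fix is a GAL4-independent fluorescent marker, such as ubi-RFP, distal to the FRT on the GAL80 arm. Collect green cells that have lost red, and report how many retained it. If the transcript persists in the verified population, stability becomes worth testing.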